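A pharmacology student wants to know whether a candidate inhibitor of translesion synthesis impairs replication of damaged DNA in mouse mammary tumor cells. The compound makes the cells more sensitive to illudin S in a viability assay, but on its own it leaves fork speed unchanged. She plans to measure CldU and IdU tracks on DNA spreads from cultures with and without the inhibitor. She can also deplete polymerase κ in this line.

**Question 1. Most people would first try adding IdU as soon as the illudin S is removed. Why could that mislead her?**

It keeps the tracks close together but samples replication before much of the effect has appeared. Illudin S has to be reduced before it can alkylate DNA, which probably explains why slowing develops for hours after washout. Even cells with poor damage tolerance may show little shortening at first, so she could discard a working inhibitor. Giving the effect time to develop is more important than obtaining contiguous tracks.

**Question 2. How should she label and score the cultures?**

She should begin with 30 minutes of 25 µM CldU in untreated cells to obtain an undamaged baseline. She then washes, gives 50 ng/ml illudin S for one hour, and washes again. Next comes the essential step, three hours in medium containing neither illudin S nor label. Finally, she gives 250 µM IdU for 30 minutes, rinses with cold PBS and harvests. In the inhibitor groups, the inhibitor is present from the end of the CldU pulse onward.

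Four hours separate the labels, during which forks move, finish and initiate. She should therefore treat the colors as separate populations, even where tracks lie side by side. She compares their distributions within each condition and calculates median IdU length divided by median CldU length.

**Question 3. What must she check before trusting the result?**

Each group needs an identically timed control with vehicle replacing illudin S, and those ratios should be close to one. Tolerance-proficient cells may remain close to one even after damage, so polymerase κ-depleted cells are needed to confirm that the illudin S is active.

The three-hour wait has little evidence behind it, and activation capacity differs among lines. She should pilot zero, one and three hours and adopt the shortest gap that clearly separates depleted from control cells. Waits approaching six hours risk confusing slow forks with collapsed ones.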